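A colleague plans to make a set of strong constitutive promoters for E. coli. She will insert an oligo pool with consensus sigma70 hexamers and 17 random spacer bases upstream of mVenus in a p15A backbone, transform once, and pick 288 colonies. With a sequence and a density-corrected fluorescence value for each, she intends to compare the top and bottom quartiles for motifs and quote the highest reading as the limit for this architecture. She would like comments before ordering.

Add a promoterless library and a suboptimal-spacer library, and compare the main library with both before interpreting any fluorescence.

With this construct, she should expect most clones to carry the two-base extended −10 motif, which chance would put at that position in about one in sixteen. Both quartiles will be enriched, so comparing them will miss the bias. Limited evidence that the skew is absent from such controls points to selection during cloning, although the cause is unknown. Enrichment therefore doesn't show that the motif strengthens a promoter.

She should proceed as follows.

1. Clone the same random pool with and without the hexamers, alongside a library with 15 bp spacers.
2. Transform matched amounts of DNA into the same batch of competent cells and count colonies. The main library may give several-fold fewer than the 15 bp one, though that estimate is thinly supported and could partly reflect assembly efficiency.
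3. Sequence clones from all three, and compare motif frequencies at each position among libraries and with chance.

If yield and composition match the controls, heavy selection is unlikely and her analysis can go ahead. Skew in the promoterless library points to synthesis or cloning bias. Low yield alone calls for repeating the assembly. Skew confined to the main library means she should treat it as selected, however full the plates look.

She shouldn't count on a weaker ribosome binding site to help. Cutting translation doesn't bring out stronger promoters, and an unchanged ceiling can't distinguish lost variants from a real transcriptional limit. Repressing transcription until measurement is worth trying but unproven, and she should accept it only if yield and composition approach the controls. Otherwise, for a selected library, she should report her highest reading as the strongest recovered in this construct, a lower bound on the true maximum.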